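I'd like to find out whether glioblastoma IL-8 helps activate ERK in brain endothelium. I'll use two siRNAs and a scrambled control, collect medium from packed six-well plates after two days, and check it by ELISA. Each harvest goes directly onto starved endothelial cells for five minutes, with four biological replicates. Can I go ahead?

Your only dose is the largest available, and a response near its maximum barely registers even a big drop in input. Parasitologists meet this when heavy interferon treatment hides a kinase's inhibition of protein recruitment to vacuoles, possibly by supplying too much target.

In your wells, leftover IL-8 and other ERK activators would probably fill that role. You could get four consistent negatives for a factor that really contributes.

Undiluted tumour medium can be too potent to reveal a knockdown, so titrate before you replicate. Try control medium neat, then at 1:5, 1:20, 1:50 and 1:100, continuing until phospho-ERK drops. Compare all three media at the same just-submaximal dilution in serum-free medium, taking 1:20 as your first guess.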